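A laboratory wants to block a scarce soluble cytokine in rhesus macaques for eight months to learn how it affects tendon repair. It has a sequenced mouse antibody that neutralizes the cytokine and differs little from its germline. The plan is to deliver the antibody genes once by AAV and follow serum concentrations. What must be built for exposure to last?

Pilot the unchanged mouse variable domains on rhesus IgG1-LS, using intramuscular AAV9 with three miR-142 target sites and no immunosuppression. Serum concentration equals production rate divided by clearance, and anti-drug antibodies raise clearance. Expectations of rapid rejection come largely from HIV antibodies, whose heavy somatic mutation correlates with that response. Your antibody lacks this feature, and miR-142 sites reduce expression in antigen-presenting cells. It follows that borrowed failure rates may greatly overstate your risk, while grafting could cost affinity. Support is thin and concerns cell depletion, so measure concentration, anti-drug antibodies and neutralization throughout.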